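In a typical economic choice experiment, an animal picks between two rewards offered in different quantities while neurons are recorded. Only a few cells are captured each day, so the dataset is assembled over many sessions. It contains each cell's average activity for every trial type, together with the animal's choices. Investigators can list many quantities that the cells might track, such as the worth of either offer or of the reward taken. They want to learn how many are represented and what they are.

Begin with a cell whose activity across trial types equals a baseline, plus a gain times one variable, plus noise. Subtracting the mean and scaling to unit length leaves only the variable's direction and sign. Treat the candidates likewise, and mirror every task-related response if either sign is possible. Each encoded variable should now yield two opposite clusters on a sphere. Verify that clustering exists by comparing nearest-neighbour angles with those of random data.

The right variables should reproduce clusters found without them. So form partitions U by spherical k-means at odd and even counts, and form V for each candidate subset by assigning responses to the signed variable of greatest cosine similarity. Their mutual information MI, corrected by its chance expectation E[MI] and scaled by entropy H, gives the adjusted mutual information:

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]).

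It is tempting to read the number of variables from the maximum. But unit vectors with correlation ρ lie √(2(1 − ρ)) apart, so correlated variables have close centres. Meanwhile, changing preferences move the direction of chosen value from day to day, widening its cluster. When width approaches separation, clusters can merge, and one variable can match them better than the true two. The chance correction also penalises additions. The peak therefore tends to undercount, perhaps by half in such data, though that figure has little evidence behind it.

To limit widening, pool only sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers. Average AMI across pools by size, settle beforehand how to handle two-cluster solutions caused by mirroring, and jackknife the whole grid. Report the best subset at each size and which variables recur.

Above all, obtain the count independently, from prior evidence or from regression that adds variables while each explains at least another 5% of responses. Then let AMI choose which ones. Check recovery by simulating known variables with your own correlations, noise and drift.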